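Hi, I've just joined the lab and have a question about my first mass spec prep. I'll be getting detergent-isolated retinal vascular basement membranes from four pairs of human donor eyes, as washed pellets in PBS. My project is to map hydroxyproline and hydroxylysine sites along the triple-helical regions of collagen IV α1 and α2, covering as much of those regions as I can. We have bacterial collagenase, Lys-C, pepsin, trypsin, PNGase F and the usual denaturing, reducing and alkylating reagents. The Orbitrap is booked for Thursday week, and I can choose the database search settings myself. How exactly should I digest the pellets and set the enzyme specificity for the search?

These pellets will be crosslinked and hard to dissolve, which makes bacterial collagenase tempting. But it cuts within Gly-X-Y repeats, so it would reduce the very regions I want to tiny, repetitive fragments that I could not place in the sequence. I need to open the network by heating, denaturing and reducing it, then digest the whole suspension so that insoluble collagen is not discarded.

Would Lys-C and trypsin be enough? Many helical lysines in collagen IV are hydroxylated and glycosylated, which blocks cleavage, and arginines are unevenly spaced. Some peptides will therefore be too long to identify well. Pepsin cuts denatured collagen at different residues, so treating half the digest should recover some of those stretches while the other half preserves the tryptic peptides. Its loose specificity is manageable with a small database.

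PNGase F adds little, because N-glycans are scarce here and it leaves hydroxylysine sugars intact. Those sugars must be included in the search, or I will miss many hydroxylysines. Methionine oxidation has the same mass shift as hydroxylation, so it needs to compete in site assignment. Hot urea would carbamylate lysines, which makes guanidine the better denaturant. Residual detergent should be minor in washed pellets.

I'll heat pellets in 6 M guanidine with DTT, alkylate, dilute to 2 M for Lys-C, then below 0.5 M for overnight trypsin, omitting collagenase. I'll further digest half with pepsin at pH 2 and desalt both. Against a basement membrane database, I'll search the tryptic half as Trypsin/P with four missed cleavages and the pepsin half nonspecifically, allowing Pro/Lys/Met oxidation and galactosyl- and glucosylgalactosyl-hydroxylysine. I'm fairly confident of broad, though incomplete, coverage.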